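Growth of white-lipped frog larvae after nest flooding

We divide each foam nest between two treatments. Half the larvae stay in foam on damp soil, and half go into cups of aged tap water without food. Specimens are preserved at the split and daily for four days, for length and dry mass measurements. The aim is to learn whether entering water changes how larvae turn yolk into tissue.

The usual approach credits any extra growth to yolk, since nobody fed the larvae. Yet larvae in clean-looking water can fill their guts and pass feces within two days, while their nestmates remain packed with yolk.

1. Before drying anything, photograph every larva from below under a dissecting microscope, opening opaque bellies. Drying destroys the evidence.
2. Score yolk, foreign gut contents and feces separately, because rapid yolk use and ingestion can coincide. Nest larvae provide the reference.
3. Limit yolk conversion claims to samples preceding the first foreign material, since later tissue may come partly from microbes or debris.
4. For those samples, divide dry tissue gained by dry yolk lost, by clutch and treatment. Separate yolk from the gut coils and exclude other gut contents, so that each mass is assigned correctly.
5. Check when the size advantage begins. If it appears only after foreign material does, report greater growth in water, with yolk use and incidental feeding as possible causes.

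The evidence for such ingestion is qualitative and from one species, and its effect on growth is unmeasured, so let your own gut scores guide you.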